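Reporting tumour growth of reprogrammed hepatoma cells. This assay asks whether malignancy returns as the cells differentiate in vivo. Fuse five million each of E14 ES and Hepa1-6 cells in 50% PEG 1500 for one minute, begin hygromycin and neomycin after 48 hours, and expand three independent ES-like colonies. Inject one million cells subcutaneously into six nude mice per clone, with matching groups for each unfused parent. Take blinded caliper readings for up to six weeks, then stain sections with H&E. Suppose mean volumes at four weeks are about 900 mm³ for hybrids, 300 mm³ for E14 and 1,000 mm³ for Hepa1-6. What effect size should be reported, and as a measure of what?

The hybrids reach 900/300, or three times, the E14 volume, and 900/1,000, or 90%, of the Hepa1-6 volume. Calculate confidence intervals from log volumes, treating the three clones as the independent hybrid replicates, with mice nested within them.

Fusion also combines two chromosome sets, so could ploidy alone produce the extra growth? It would have to triple tumour bulk within four weeks. Polyploid cells are larger, but they generally proliferate no faster, and ES cells fused with normal somatic cells typically behave like ES cells and form ordinary teratomas. Genome doubling can promote cancer through instability and selection, but that is a poor explanation for independent clones promptly averaging nearly the growth of their hepatoma parent. The hepatoma contribution is much the likelier cause.

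Calipers measure bulk, and the H&E sections supply its identity. Extensive carcinoma-like tissue, in place of the mixed differentiated tissues of an E14 teratoma, would show that the growth represents returning malignancy.

Report a threefold increase in mean tumour volume over E14 at four weeks, a difference of about 600 mm³, with hybrids reaching about 0.9 times the Hepa1-6 volume. This is a measure of tumour growth in vivo, which in the hybrids is close to that of the cancer parent.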